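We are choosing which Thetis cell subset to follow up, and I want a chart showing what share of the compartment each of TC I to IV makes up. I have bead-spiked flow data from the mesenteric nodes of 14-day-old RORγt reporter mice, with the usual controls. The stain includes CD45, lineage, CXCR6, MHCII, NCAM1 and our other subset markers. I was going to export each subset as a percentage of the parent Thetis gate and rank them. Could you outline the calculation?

Recount TC I before you rank anything. A conventional parent gate demands RORγt, which suits TC II–IV but excludes something approaching half of TC I, the weakest expressers. Their slice would shrink and the other three would swell, possibly changing the order. An RORγt-Cre tracer would leave most of that gap unfilled.

First, open a separate branch at live, single, CD45+, lineage-negative, CXCR6− cells, above any reporter selection. Choose the MHCII-high cells and assign all those exceeding the NCAM1 fluorescence-minus-one limit to TC I. Only a little over half should typically be brighter than a mouse lacking the reporter.

Second, keep your RORγt-based gates for TC II–IV, making sure that no event belongs to two subsets.

Third, convert each subset to cells per animal: events × (beads added ÷ beads acquired) ÷ fraction stained. Add the four numbers and divide each by that sum. The old parent gate can no longer serve as the denominator.

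State both gating definitions in the legend. Should you extend the chart to adults or other organs, validate the TC I gate there first by sorting and sequencing.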